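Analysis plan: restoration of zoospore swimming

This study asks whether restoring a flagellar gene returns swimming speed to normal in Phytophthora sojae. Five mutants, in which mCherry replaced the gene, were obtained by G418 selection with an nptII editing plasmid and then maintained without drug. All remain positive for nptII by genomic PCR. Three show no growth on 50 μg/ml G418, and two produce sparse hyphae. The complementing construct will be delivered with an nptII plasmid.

The sparse hyphae in two mutants point to incomplete nptII silencing. Although nearly sensitive, these lines would give many false positives and will be excluded. The positive genomic PCR excludes none, because fresh nptII still works in a fully silenced background.

Each remaining mutant will qualify only if RT-PCR detects actin but no nptII, while detecting nptII in a resistant control. Because supporting evidence is narrow, its no-plasmid protoplasts must also regenerate well without drug and give zero colonies on G418. Only then will selected colonies count as probable new transformants for genotyping.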